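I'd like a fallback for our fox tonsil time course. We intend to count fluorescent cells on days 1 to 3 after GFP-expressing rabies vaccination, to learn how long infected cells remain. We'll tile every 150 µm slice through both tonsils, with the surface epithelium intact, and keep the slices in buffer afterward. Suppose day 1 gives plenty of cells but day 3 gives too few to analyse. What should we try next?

Most people would blame sparse sampling of scattered foci, but you will already have imaged the whole of both organs.

I would look instead at the assumption that a cell advertises its infection for as long as it is infected. An indicator has a lifetime of its own. When that is shorter than the condition it reports, the end of a time course looks empty, and examining more material only repeats the omission.

Your indicator is native GFP. In fox tonsils it overlaps with viral nucleoprotein (N) on day 1, whereas on days 2 and 3 N builds up and some strongly positive cells show no fluorescence. The likely reason is that N is held in stable inclusions while soluble GFP is lost sooner. The evidence is qualitative, so I can't tell you how much of a shortfall this would explain, but it would make infected cells seem to leave too early.

Go back to the stored slices from every day and redefine infection by N. Use rabbit anti-N, Alexa 568 secondary and Hoechst, with thresholds from unvaccinated tissue and secondary-only controls. Don't rely on anti-GFP, as its ability to recover these cells is untested. Survey afresh in the N channel, count nucleated cells with cytoplasmic staining, and log GFP as a secondary property. Before accepting the N-only cells, confirm that they contain inclusions, and flag debris or signal confined to phagosomes.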